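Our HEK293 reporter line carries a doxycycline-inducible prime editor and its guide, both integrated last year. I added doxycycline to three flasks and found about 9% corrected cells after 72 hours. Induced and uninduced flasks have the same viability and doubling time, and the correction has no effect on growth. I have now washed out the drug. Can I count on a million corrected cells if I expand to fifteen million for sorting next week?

Yes, that is a reasonable plan. Multiply the total by the corrected fraction: fifteen million times 0.09 gives about 1.35 million corrected cells going into the sorter. The percentage may creep upward while the remaining editor decays, and it should then level off as daughter cells inherit the correction.

A three-day value can overpromise when the editor has just arrived by PEI transfection. The likely explanation is that editing and delivery damage are concentrated in the same cells, which are then outgrown. Your editor has been in the genome since last year, and you switched it on with a drug that left growth unchanged. There is no freshly transfected subpopulation to fall behind, so you need no allowance for that loss.

Passage the flasks normally and keep them subconfluent. On sorting day, count the cells, gate on live singlets, and set the positive gate against the uninduced culture. If you need a million in the collection tube, also divide by your sorter's usual recovery. At 70% recovery, for example, you would load about sixteen million cells.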